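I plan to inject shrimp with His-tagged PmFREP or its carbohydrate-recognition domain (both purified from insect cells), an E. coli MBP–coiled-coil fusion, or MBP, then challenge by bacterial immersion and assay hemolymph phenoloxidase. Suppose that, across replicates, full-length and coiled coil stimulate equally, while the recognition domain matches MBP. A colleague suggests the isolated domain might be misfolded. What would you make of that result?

The most informative comparison is between the full-length protein and the coiled-coil fusion. The fusion contains no carbohydrate-recognition domain, yet it reproduces the full response, while MBP does not. That positive result carries most of the interpretation.

The isolated recognition domain could indeed be misfolded. Insect-cell expression favours proper disulfide formation but does not guarantee it, and even a folded domain may bind weakly without the multimerization that a coiled coil provides. Its inactivity therefore cannot prove that the native domain has no activity. However, even complete misfolding would not explain why a construct lacking that domain works as well as the whole protein. If the domain were required for stimulation under these conditions, the coiled-coil fusion should have fallen short.

Another possibility is that endotoxin or peptidoglycan from E. coli makes the fusion appear active, since shrimp phenoloxidase responds to both. The fusion would need to carry substantially more contaminant than similarly prepared MBP, enough to stand out after a bacterial challenge and to happen to match the insect-derived full-length protein. Preparations can differ, so an endotoxin measurement is sensible, but the MBP control and the agreement across expression systems make this the less likely explanation.

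The result is best read as showing that the coiled-coil region is sufficient to enhance phenoloxidase activity in challenged shrimp, and that the injected protein does not need its recognition domain to do so at the tested dose. The colleague's suggestion does not overturn that conclusion. A folding or ligand-binding check would be needed only for the stronger claim that the recognition domain cannot stimulate on its own, and the domain may still serve in bacterial binding or other functions that this assay does not measure.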